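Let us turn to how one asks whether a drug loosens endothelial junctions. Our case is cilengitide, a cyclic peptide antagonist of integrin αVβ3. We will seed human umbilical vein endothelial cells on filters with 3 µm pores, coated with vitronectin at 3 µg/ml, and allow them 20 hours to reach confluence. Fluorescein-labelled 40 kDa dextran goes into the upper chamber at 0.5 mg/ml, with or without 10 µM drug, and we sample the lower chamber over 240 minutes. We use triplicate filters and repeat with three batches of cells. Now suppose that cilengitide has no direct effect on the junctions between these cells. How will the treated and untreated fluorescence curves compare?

Consider what one of your cells is holding on to. It lands on vitronectin and spreads mainly using αVβ3, with help from αVβ5. Over 20 hours it makes contacts with its neighbours and lays down some fibronectin, but its junctions are young and much of its grip still depends on the coating. Its cytoskeleton is continually pulling against both sets of attachments.

Now cilengitide arrives at 10 µM, far above the concentrations needed to block either integrin. Integrin bonds keep releasing and reforming, and the drug occupies them as they come free. Within roughly tens of minutes, the cell starts losing focal adhesions while still under tension. It retracts, pulls away from its neighbours and, over the following hours, may round up or lift off, particularly when sampling disturbs the medium. The untreated cell stays spread.

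Could its own matrix save it? Fibronectin bound through α5β1 offers a largely drug-resistant foothold, and this might protect a mature monolayer. After only 20 hours on vitronectin, I would expect partial protection at best. Wholesale detachment is also unnecessary. Bare filter passes 40 kDa dextran far more readily than an intact monolayer, so exposing even a few percent of the area can raise the flux noticeably, and four hours is ample for that.

The treated curve will therefore most likely rise above the untreated one, perhaps after a short lag, and diverge further towards the cell-free filter curve, even with no direct effect on junctions. The difference would reflect lost adhesion to the substrate and could reproduce well in all three batches. Stain the filters for nuclei, actin and VE-cadherin at early and final times to look for retraction and cell loss, include cell-free filters, and repeat on collagen or fibronectin, where β1 integrins can hold the cells. Only increased leakage across a fully attached, spread monolayer would support junctional loosening.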